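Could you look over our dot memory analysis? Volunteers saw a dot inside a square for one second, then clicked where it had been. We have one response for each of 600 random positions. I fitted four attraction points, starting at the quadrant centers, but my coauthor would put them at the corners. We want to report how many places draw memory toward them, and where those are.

Each click combines a weak pull with considerable noise, so single responses reveal little structure. Both placements assume four attractors, and there may be more.

Estimate the whole density by serial reproduction. Start about 500 random dots, and pass each response to a new viewer as their target. Continue for about 20 rounds, longer if the distribution keeps changing. Smooth the endpoints with Gaussians about 0.025 of the image width. Expect graded concentrations near edges and vertices. Count peaks that survive halving the data and varying the smoothing, and report exposure and kernel width, since the count depends on both.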